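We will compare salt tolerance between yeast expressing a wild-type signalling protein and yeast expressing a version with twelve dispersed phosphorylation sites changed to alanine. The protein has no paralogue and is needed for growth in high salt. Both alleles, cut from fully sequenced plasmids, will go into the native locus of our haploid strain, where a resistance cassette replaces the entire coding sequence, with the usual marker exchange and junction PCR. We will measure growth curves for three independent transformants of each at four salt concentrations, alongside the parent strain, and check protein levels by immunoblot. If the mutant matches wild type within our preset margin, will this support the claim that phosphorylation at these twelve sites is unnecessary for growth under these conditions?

Integration of an allele with dispersed substitutions can go wrong when the chromosome still carries the wild-type gene. Recombination can then occur between the substitutions, leaving a transformant with the correct marker and junctions but only some of the mutations. Here the entire coding sequence has been replaced by a cassette, the strain is haploid, and there is no paralogue. No internal template remains to restore the original residues, so recombination must use the flanks and bring in the whole allele. Because the fragments come from sequenced plasmids, new errors are also unlikely, and the same error in three independent transformants is less likely still.

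A match could be uninformative if growth did not depend on the protein. It is needed in high salt, however, and the parent strain carrying the deletion will show which of the four concentrations demand its function. Rescue by the wild-type allele then establishes the range over which a defect could be seen. Growth curves across several concentrations also give partial defects a fair chance to appear.

Altered abundance might conceal reduced activity, for example if the mutant protein accumulated to a higher level. Expression from the native locus avoids plasmid copy number effects, and the immunoblot would reveal a substantial difference. Alanine substitutions can also disturb folding, but that would chiefly complicate the interpretation of a growth defect, and would not undermine normal growth.

Finally, phosphorylation might continue at other residues, or these sites might matter under other stresses. Neither possibility contradicts a claim restricted to these twelve sites and these conditions. The preset margin makes the comparison a test of equivalence, with the independent transformants supplying the estimate of variation.

The experiment can go ahead as planned. A mutant that matches wild type within the margin would support, with good confidence, the claim that phosphorylation at these twelve sites is unnecessary for growth under the conditions tested.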